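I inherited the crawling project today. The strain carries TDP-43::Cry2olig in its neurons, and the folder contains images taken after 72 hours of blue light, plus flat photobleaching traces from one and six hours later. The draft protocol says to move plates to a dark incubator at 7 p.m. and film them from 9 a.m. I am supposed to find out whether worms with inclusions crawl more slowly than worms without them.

I first need to know whether there will be any inclusions at filming time. That is fourteen hours into darkness, and the folder stops at six. Flat traces cannot bridge the gap. If material left with a six-hour half-life, I would lose about 0.2% during a minute of recording and never notice.

In fact, such inclusions can stay immobile for six hours and then dissolve at around twelve, with the signal ending up mostly in nuclei. That timing is only qualitative, from a single low-expression model, and experience elsewhere is mixed. I need our own curve.

1. I will set aside cohorts for lights-off and 1, 6, 12, 16 and 24 hours afterward. Each gets imaged once, so that my microscope cannot reinduce what I am counting.
2. I will treat Cry2olig-only worms identically. After days of light, their clusters may also be sluggish at first, so kinetics from briefly pulsed cells are no guide.
3. I will count inclusions within 20 micrometers of the cell body along the neurite. With N as the illuminated mean and D as the age-matched dark mean, the fraction left is R(t) = [N(t) − D(t)] / [N(0) − D(0)]. I will call a decline reversal only if intact neurons show mainly nuclear fluorescence.
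4. I will film only while R is near one. For now, that means starting the lamp at 9 a.m. Monday, stopping it at 9 a.m. Thursday, and filming straight away, finishing by 3 p.m. Siblings will go under the microscope during filming. This change matters most.
5. I will also film dark-reared fusion worms and illuminated Cry2olig-only worms, since both can have movement defects of their own.

Any plates left overnight get labeled as a recovery experiment. If those animals still crawl badly, earlier injury could explain it.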